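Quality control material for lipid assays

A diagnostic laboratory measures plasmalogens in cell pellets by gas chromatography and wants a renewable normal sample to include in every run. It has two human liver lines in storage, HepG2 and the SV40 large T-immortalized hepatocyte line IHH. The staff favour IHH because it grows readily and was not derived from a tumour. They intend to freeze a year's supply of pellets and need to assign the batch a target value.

The normal pool should be made from control skin fibroblasts. IHH cells lack PEX7, the receptor that brings proteins with peroxisomal targeting signal 2 (PTS2) into peroxisomes. Alkyl-DHAP synthase is one such protein, so the line is markedly deficient in plasmalogens. Treating its value as normal could make a deficient patient sample look healthy. HepG2 is no automatic substitute, because its plasmalogens differ between laboratories and can be very low.

To assign the target, transmethylate several fibroblast pellets and divide the C16:0 dimethylacetal signal by the C16:0 fatty acid methyl ester signal. Do the same for C18:0, and repeat over separate runs to establish the mean and spread. Accept a HepG2 stock as normal material only if it matches fibroblasts in the same assay.

The IHH evidence rests on one stock, but assume the defect until yours tests otherwise. To check, stain for catalase and thiolase. Catalase enters by the separate PTS1 route and stays punctate, whereas diffuse thiolase reveals the PTS2 failure.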